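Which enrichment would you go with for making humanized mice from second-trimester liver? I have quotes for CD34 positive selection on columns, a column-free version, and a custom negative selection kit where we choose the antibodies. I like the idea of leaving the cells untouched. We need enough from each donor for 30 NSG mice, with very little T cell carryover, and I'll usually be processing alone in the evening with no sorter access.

I'd choose CD34 positive selection on columns. The beads don't prevent engraftment, and negative selection generally gives lower purity.

1. Digest with collagenase and DNase for about 30 minutes at 37°C, strain, and separate on Ficoll.
2. Run two successive columns, staying within capacity.
3. Check an aliquot, aiming for over 90% CD34+ and under 0.1% CD3+.
4. Freeze in 10% DMSO, so you can irradiate and inject another day.

At 100,000 to 200,000 cells per mouse, you need 3 to 6 million, which a good liver usually supplies. Bank about 8 million to cover thawing losses.

Column-free positive selection is a close second, and better if clogging or evening time becomes limiting. I'd only choose negative selection if another assay requires unlabelled cells. In that case, leave CD33 and CD66c out of the cocktail, since both are broadly expressed on fetal liver CD34+ cells and you could lose stem cells.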